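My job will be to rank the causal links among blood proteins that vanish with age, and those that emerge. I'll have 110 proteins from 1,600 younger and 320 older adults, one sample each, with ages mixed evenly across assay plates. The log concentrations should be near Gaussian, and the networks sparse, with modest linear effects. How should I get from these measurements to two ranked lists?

Plate drift comes to mind first, but with ages evenly mixed it shouldn't masquerade as ageing. What does differ systematically is the amount of evidence behind each network. A closer look finds more, whether or not there is more to find. And if I blur the closer look to make things fair, I also lose things that only it could have shown me.

My closer look is at the young. If I compare one graph per group, weak lifelong links will seem to vanish with age. If I restrict the young to 320 throughout, links that really vanish may hardly register in the first place. I couldn't deduce which is worse, but for networks like these the second is known to be usually the greater loss. Emerging links are another matter, because they have to be detected in the older group, whose power is untouched by anything I do to the young.

So I need three sets of fits, recording how often each edge appears. I'll bootstrap the older adults at 320 and the younger at 1,600, both with replacement, and also repeatedly draw 320 younger adults without replacement. Simulated network pairs of these sizes will give me cutoffs, since the scores aren't probabilities.

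Vanishing links get ranked by the full-size younger frequency minus the older frequency. Emerging links get ranked by the older frequency minus the subsampled younger frequency.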